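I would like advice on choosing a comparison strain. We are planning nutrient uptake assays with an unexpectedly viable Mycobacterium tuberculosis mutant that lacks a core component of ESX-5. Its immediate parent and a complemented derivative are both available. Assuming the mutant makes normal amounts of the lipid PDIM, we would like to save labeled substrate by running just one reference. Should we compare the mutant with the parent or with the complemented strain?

Keep both, and compare all three on agar before spending any substrate. A viable ESX-5 core mutant can produce PDIM while being hypersensitive to ampicillin plus clavulanic acid, even once complemented. Using only the parent could make a background defect look like gene function, while using only the complemented strain could hide a defect it shares with the mutant. This is known only from limited work on CDC1551 transposon mutants, so find out whether yours is affected.

1. Check that the complemented strain secretes PE_PGRS proteins again.
2. From cultures at an OD600 of 1.0, prepare undiluted, tenfold and hundredfold diluted samples.
3. Spot 5 µl onto triplicate 7H10 plates, either drug-free or holding both compounds at 30 µg/ml each.
4. Confirm that the parent tolerates the combination and a known leaky strain does not.

Parent-like growth of the complemented strain lets you go ahead with ordinary controls. Continued hypersensitivity means a faulty background, which might be an outer membrane leak. If you see it, rebuild or sequence the mutant, and report only uptake differences reversed by complementation as effects of ESX-5.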